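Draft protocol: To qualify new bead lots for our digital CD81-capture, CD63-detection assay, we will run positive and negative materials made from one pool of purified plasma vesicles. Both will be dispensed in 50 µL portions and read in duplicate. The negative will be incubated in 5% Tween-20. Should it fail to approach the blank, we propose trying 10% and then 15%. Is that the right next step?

Comments: The fallback assumes that a damaging treatment must eventually silence the readout. Yet the smallest assembly that gives a signal can be much tougher than expected. In tissue RNA staining, an alkaline bleach impairs results if applied first, probably by degrading RNA, but probes already bound with their amplifiers withstand it and still yield countable spots.

Our resistant assembly would be a piece of membrane holding CD81 and CD63 together. While such pieces remain, the negative will read high and we could reject good beads.

More Tween-20 is likely to make matters worse. Sparse evidence shows the signal climbing with concentration, to nearly three times the untreated value at 15%, probably through fragmentation. Extended sonication brings it near background, so revise as follows.

1. Return to the detergent-free pool and make matched aliquots.
2. Sonicate with cooling for 0, 5, 10, 20 and 30 minutes, expecting to need about 20.
3. Assay equal inputs and a blank with an accepted bead lot.
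4. Prepare the negative using the shortest time at which readings flatten near the blank.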